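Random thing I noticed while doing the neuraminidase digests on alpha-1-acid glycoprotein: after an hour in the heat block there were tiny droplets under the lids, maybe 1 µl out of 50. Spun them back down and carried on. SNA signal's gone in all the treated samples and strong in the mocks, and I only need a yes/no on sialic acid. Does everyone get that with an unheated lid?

Yes, that's ordinary condensation. The lid is cooler than the block, so a little water evaporates from the reaction and collects there. Losing 1 µl from 50 concentrates things by only about 2%, which won't bother the neuraminidase, and spinning it back down was exactly right.

With SNA signal strong in the mocks and gone after treatment, you have your yes: the protein carries sialic acid, specifically the alpha-2,6-linked form that SNA recognises. There's nothing to repeat or change. If you ever run overnight digests or volumes of around 10 µl, use a 37 °C air incubator or a thermocycler with a heated lid, as evaporation matters more there.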